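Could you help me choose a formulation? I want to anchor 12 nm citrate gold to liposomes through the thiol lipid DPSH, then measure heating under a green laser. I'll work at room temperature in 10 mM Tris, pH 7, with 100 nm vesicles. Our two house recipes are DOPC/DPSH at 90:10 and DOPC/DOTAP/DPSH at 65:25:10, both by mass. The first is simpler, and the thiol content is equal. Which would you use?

Equal numbers of binding sites give equal binding only if the incoming particle can reach them equally well. In a weak electrolyte, it feels a surface's net charge well before it is close enough to react, and a charge like its own drives it off.

Citrate gold is negative. So is your simpler recipe, at about −35 mV, owing to the phosphate in DPSH. The gold would stay in suspension, where it would still absorb green light and warm the sample. You could therefore report heating by conjugates without having made any.

Use the second recipe. Thiols are not enough on a membrane that repels the particles, and cationic DOTAP supplies the positive charge that brings them in. Confirm a zeta potential near +38 mV, then pipette 100 µL of liposomes (3 mg/mL) into 220 µL of stirring gold (about 1 mM in atoms) and leave it stirring for two hours. Before using the laser, check that light scattering shows no separate gold peak, that the zeta potential has dropped to around +15 mV, and that the plasmon peak lies about 10 nm further red once the liposome spectrum is subtracted.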